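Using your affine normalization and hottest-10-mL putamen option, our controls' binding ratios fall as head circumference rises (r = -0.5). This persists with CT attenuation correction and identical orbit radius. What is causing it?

Most likely, it is the fixed 10 mL selected after normalization. Striatal volume grows only as roughly intracranial volume^0.4, so affine scaling leaves large heads with undersized putamina, diluted by background, while in small heads you sample only the hottest core.

Compute DET, the absolute determinant of the native-to-template affine in millimeters, checking that smaller heads give larger values. Then average the hottest 10 mL × DET^0.6 per side, or round(1250 × DET^0.6) voxels at 2 mm, within comfortably larger masks. Rederive your normal limits, since ratios will fall. Replot against DET, expecting a weaker slope rather than none, as the exponent may undercorrect the putamen. Native-space MRI regions with partial volume correction are an alternative, but a fixed native 10 mL remains size dependent.

If a strong slope persists, suspect scatter, which increases with head size and survives CT attenuation correction, and try triple-energy-window correction. Also adjust for sex and age, since women tend to have smaller heads and higher binding. Failing that, include DET or head size as a covariate.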